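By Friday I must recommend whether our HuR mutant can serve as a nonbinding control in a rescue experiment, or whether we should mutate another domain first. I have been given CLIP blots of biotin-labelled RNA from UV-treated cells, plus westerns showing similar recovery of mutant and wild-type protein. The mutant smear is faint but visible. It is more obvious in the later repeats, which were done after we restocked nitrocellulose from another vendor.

My recommendation depends on whether that faint smear needs UV. Nitrocellulose can hold non-crosslinked RNA at around a tenth of a normal crosslinked signal, sometimes a fifth or more. Those loosely established amounts vary by product, and even a low-contamination membrane may retain plenty. A simple mutant-to-wild-type ratio could send us cloning for nothing.

I will repeat both pull-downs from equal cell amounts, with and without UV, and divide all four samples between the two vendors' membranes. After measuring the same excision region at one unsaturated exposure and subtracting local background, I will calculate for each membrane:

Residual crosslinking ≈ (mutant with UV − mutant without) / (wild type with UV − wild type without).

If the mutant's lanes match across repeats while wild type rises strongly, the smear gives no reason to mutate further. A reproducible UV-dependent excess suggests remaining RNA contact. No-UV signal that shrinks on the earlier product implicates the restocked membrane.

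None of this automatically discredits our eCLIP maps, because retention generally has little effect on enrichment over size-matched input.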